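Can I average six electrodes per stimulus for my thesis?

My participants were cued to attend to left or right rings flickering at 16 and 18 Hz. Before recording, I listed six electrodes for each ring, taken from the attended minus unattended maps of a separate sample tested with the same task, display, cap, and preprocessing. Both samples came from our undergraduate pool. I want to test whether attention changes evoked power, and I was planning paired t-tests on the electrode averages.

Yes, go ahead. Trouble arises when electrodes are chosen for having the strongest flicker response, because that response can peak contralaterally while attention acts ipsilaterally. Without knowing where the effect lies, you would want a cluster permutation test over the scalp.

Your electrodes came from the attention difference itself, in independent, comparable data, so a predefined region is justified. Compute |mean(F)|² from the single-trial Fourier coefficients at each ring's frequency, average over its six electrodes, and run your paired attended versus unattended tests, correcting for two rings. Keep the list as you specified it.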